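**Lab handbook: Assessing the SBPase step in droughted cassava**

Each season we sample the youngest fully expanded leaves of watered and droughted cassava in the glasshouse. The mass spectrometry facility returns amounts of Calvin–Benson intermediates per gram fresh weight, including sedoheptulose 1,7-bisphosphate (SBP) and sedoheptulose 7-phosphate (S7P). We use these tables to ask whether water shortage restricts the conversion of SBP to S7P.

The facility's SBP value adds together cycling SBP, any inactive SBP, and anything the instrument cannot tell from it. Standards cannot separate these contributions, and in cassava the total may be about double the working pool.

1. **Label both treatments.** Use humidified air with ambient-concentration ¹³CO₂ at growth light and temperature. Drought's effect on the inactive share is unknown, so it may not cancel.
2. **Freeze-clamp in the light from ten seconds to sixty minutes.** Shade alters pools quickly, and late samples locate the plateau.
3. **Request all isotopologues, including those of unfed controls.** Natural ¹³C must be corrected for.
4. **Compare SBP with its neighbours.** Matching plateaus justify using totals. SBP stalling alone indicates signal outside the cycle, whereas uniformly weak labelling suggests poor gas delivery or photosynthesis.
5. **Multiply each amount by one minus its unlabelled plateau fraction, then recalculate SBP:S7P.** Record both ratios, because the correction presumes one fully renewed pool and one unlabelled pool.
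6. **Repeat profile comparisons omitting SBP.** Drought effects that persist do not depend on the doubtful signal.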